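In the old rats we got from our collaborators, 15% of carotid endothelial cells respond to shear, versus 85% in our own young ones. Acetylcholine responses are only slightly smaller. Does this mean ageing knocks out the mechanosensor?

Not on this evidence, because age and source changed together. Ageing does impair flow responses, but your comparison can't yet separate it from how the animals were treated.

First ask how both groups were killed, including the brand of any drug. Some pentobarbital formulations, such as Pentoject, can suppress carotid flow responses despite washing while largely sparing those to acetylcholine, which could look like ageing. Also compare the delay to dissection, any tissue transport, and strain, sex, diet and previous procedures. The quickest check is to run three or four young rats from your collaborators, handled and killed exactly like their old ones. If they also respond poorly, age isn't the main explanation.

Next, check the stimulus. Older carotids are thicker and may lie differently, changing the gap in a flow chamber, while their wider lumen lowers shear at a given flow if perfused intact. Measure the dimensions and test a range, say 1 to 20 dyn/cm². Run an acetylcholine concentration series too, since a near-maximal dose can conceal a general loss of sensitivity.

If the difference survives in animals from one colony, killed identically (preferably with CO2) and analysed with the rat as the unit, you can say that ageing impairs shear-evoked calcium signalling. Blaming the sensor itself takes more, because the fault could lie downstream. Responses to the Piezo1 agonist Yoda1 and glycocalyx staining would be sensible next experiments.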